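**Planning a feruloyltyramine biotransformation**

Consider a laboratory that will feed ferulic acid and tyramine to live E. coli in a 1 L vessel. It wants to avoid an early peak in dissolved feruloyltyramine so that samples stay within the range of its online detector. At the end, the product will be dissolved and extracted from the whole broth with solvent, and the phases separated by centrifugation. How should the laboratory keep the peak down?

Most people would first try adding a little solid product as seeds, and here that is the right choice. Seeds added at feed start, at about 5% of the expected final product, remove the temporary spike in dissolved feruloyltyramine. For an expected 10 g, this means 0.5 g of seeds.

Seeding becomes a liability when the precipitate is to be collected on a coarse filter. Seeded broth tends to clog more readily and offers no higher titer in return, so a laboratory harvesting that way should normally let the product precipitate unaided and filter promptly.

This laboratory dissolves the product and extracts the whole broth. The precipitate never meets a filter, so the clogging, whatever its cause, does not affect the decision, and no filtration comparison is needed.

Respiration will still dip when feeding begins, but the aim is to keep the detector in range, which calls only for removing the peak. The laboratory should add the seeds at feed start, extract as planned, and subtract the seed mass when reporting its yield.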